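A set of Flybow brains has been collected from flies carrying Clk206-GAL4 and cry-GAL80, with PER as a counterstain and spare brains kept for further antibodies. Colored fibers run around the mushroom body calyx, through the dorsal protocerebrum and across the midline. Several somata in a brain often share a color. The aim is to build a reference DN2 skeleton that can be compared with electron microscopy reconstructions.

The usual reasoning subtracts all CRY-expressing cells from the driver pattern and calls the rest DN2, but this confuses gene expression with effective repression. A cell goes dark only if it makes enough GAL80 to block its GAL4. Therefore:

Labeled cells = parent pattern − cells actually silenced.

In this genotype, expect s-LNvs and DN1as to survive that subtraction. Flybow can give them the same color as a DN2, so:

Candidate DN2 fibers = labeled fibers − other cells' arbors − inseparable overlaps.

To evaluate this, retain every parent cell type until counterstaining shows it unlabeled, and identify each brain's somata by location and PER. Remove the s-LNv projection ascending from the accessory medulla, checking its course with anti-PDF in the spares. Remove DN1a branches around the calyx and in the posterior lateral horn, even when no descending fiber shows.

This subtraction holds only for known, distinguishable arbors, so the remainder is provisional. Accept its midline branch, anterior branch and endpoints into the skeleton once an independent, narrower driver, itself checked for extra cells, reproduces them.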